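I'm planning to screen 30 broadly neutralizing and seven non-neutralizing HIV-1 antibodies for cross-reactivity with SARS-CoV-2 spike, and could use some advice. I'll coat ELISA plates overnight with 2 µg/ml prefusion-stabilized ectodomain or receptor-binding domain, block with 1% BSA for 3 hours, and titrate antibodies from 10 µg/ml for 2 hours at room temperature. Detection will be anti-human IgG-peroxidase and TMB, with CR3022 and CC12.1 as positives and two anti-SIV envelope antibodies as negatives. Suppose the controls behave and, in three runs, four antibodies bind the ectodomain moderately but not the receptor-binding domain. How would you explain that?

Both HIV-1 envelope and spike are heavily coated in host-made glycans, and several broadly neutralizing antibodies recognise those sugars. Spike has 22 N-linked sites per protomer, some rich in oligomannose, whereas the receptor-binding domain has only two, mostly carrying complex glycans. That would readily produce your pattern.

Truncation, stabilisation and adsorption could expose surfaces hidden on membrane-anchored spike. To explain the result, though, those surfaces would have to supply most of the binding for all four antibodies. Prefusion ectodomains generally preserve native antigenicity well, and glycans are exposed in either form, so I consider this less likely. Polyreactivity is also possible, particularly with membrane-proximal gp41 antibodies, but general stickiness should usually show on the receptor-binding-domain wells too.

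I would read this as real, moderate cross-reactivity with epitopes outside the receptor-binding domain, or requiring the assembled trimer, most probably involving shared glycans. Check whether the four are known glycan binders, such as 2G12 or the PGT128 family. If so, test competition with mannose or loss of binding after Endo H treatment; if not, protein epitopes become more likely. Staining cells expressing full-length spike would confirm recognition on a membrane. Binding alone does not imply neutralization.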